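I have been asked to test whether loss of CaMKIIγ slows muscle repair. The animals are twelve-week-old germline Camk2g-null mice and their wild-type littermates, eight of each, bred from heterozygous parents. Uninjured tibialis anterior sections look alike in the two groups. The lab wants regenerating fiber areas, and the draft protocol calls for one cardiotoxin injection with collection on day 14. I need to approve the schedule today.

Could leftover kinase mask a defect? That happens after tamoxifen-induced deletion, when resting satellite cells can hold previously made CaMKII for months. In that setting I would deplete it with one round of injury and repair, confirm its loss, and measure after reinjury. These mice, however, have lacked a working gene since conception, so their satellite cells never built up a supply. A preparatory injury would have nothing to remove. I will approve the single injection and compare whole-section fiber areas on day 14, counting each mouse as one replicate.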